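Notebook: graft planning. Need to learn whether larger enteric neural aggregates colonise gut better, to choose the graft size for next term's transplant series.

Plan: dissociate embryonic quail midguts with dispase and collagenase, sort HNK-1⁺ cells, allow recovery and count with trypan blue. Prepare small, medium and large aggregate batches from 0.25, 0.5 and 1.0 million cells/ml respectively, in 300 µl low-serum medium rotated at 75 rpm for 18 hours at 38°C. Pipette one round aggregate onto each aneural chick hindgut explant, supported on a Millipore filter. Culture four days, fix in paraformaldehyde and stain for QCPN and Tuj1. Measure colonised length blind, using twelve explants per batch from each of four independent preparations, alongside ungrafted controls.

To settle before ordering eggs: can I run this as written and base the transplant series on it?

The three suspensions contain 75,000, 150,000 and 300,000 cells, but only one aggregate from a suspension reaches each explant. What matters is how many cells end up in that aggregate. During rotation, extra cells can produce larger aggregates, form more aggregates of similar size, stick to the vessel or remain loose. Shear at a fixed speed also limits growth. Even if cells per aggregate rose fourfold, diameter would rise only roughly 1.6-fold, so the batches could easily overlap. Choosing a round, easily pipetted specimen could narrow the difference further. Because size is never measured, a flat result might simply mean that similar grafts were compared.

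Once grafted, the cells can migrate, stay put, differentiate or die. Death in a large aggregate's core would be a real disadvantage of that size, so it would not invalidate the comparison. Enzyme damage and sorting losses affect all batches from a preparation alike. Residual host neurons should not mislead, since QCPN identifies quail cells and ungrafted controls test whether the gut is aneural.

The conversion of migration into colonised length is less secure. A larger graft covers more gut before any cell moves, and cells spreading onto the filter have not colonised anything, although both should be recognisable in the images. More seriously, a front advancing at roughly 30 micrometres per hour could cover about three millimetres in four days, comparable to an early hindgut. Different grafts could then all reach the end and score equally.

The plan risks misdirecting the transplant series and warrants two changes. First, each aggregate should be photographed and measured before grafting, selected into distinct size classes, and analysed by its actual size with batch taken into account. Second, a few initial grafts should establish that uncolonised gut remains at four days, with culture shortened if it does not. Confidence is high that the first change is necessary, while the second addresses a plausible risk that depends on explant length.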